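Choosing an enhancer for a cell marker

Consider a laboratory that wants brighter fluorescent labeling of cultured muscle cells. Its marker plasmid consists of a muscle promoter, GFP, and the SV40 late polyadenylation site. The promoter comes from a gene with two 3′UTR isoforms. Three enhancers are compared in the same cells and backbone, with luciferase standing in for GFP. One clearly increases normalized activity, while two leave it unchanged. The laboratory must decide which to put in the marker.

The laboratory should choose the enhancer that increased activity. A reporter is informative to the extent that it matches the system it is meant to predict.

A mismatch arises when an SV40 reporter is used to judge an enhancer's role at a native gene with a weak proximal polyadenylation site. Better cleavage could increase output from that site, yet be invisible with SV40, where processing is close to complete. Answering that question takes additional reporters carrying the proximal site.

Here, however, the finished marker itself ends in the SV40 site. The source gene's weak or alternative sites are present in neither plasmid, so an ability to improve cleavage at them would add no GFP. The luciferase comparison already measures what matters.

The usual analysis therefore applies. Normalize each well to the cotransfected control, divide by the promoter-only value, and confirm the ranking in independent, equimolar transfections. Then move the best enhancer into the GFP plasmid and check its brightness. The other two can be set aside for this purpose.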